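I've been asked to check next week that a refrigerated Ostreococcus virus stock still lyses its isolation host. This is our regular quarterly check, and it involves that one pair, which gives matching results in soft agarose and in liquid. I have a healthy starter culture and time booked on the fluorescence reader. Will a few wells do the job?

I would normally use liquid cultures alone, and their flaw is that they can miss weakly susceptible strains that clear in soft agarose. That would matter if I were surveying other hosts, because agreement on the isolation host would not vouch for them. But I am making no claim about other hosts. This is a routine check on one pair for which the formats are known to agree, so plates would add nothing I need. I'll run the usual wells beside uninfected controls and record the format and dose.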